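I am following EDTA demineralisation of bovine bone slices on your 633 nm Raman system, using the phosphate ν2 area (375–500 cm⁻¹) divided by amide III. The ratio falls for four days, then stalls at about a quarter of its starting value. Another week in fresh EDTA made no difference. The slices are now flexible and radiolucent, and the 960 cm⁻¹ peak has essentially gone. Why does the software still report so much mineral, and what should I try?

Your slices are almost certainly demineralised, and the software is probably counting matrix as mineral. The 960 cm⁻¹ band is much stronger than ν2, so if it has gone, apatite cannot account for the remaining area. The software simply adds up whatever lies between 375 and 500 cm⁻¹.

Overlay raw spectra from day zero and the plateau, with their baselines displayed, and check these causes in order:

1. Your window includes an organic matrix band near 393 cm⁻¹ (roughly 380 to 410), which EDTA won't remove. Look for a shoulder at day zero that survives at the plateau. To separate it, fit 375 to 500 cm⁻¹ with one Gaussian held near 392 and four for phosphate, starting near 420, 430, 450 and 460. Limit their widths so they cannot absorb the shoulder, and sum only those four. Some matrix signal lies under the phosphate too, so even this need not reach zero. Measure purified type I collagen, or bone known to be fully demineralised, at the same hydration. If it gives a similar ratio, treat that value as your blank.

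2. The baseline may be leaving background in the window. A straight line under curved fluorescence can leave a substantial area across 125 cm⁻¹. Look for a smooth residual with no distinct peaks. Correct the fluorescence, then anchor near 375 and 500 cm⁻¹, since anchoring on the shoulder subtracts real phosphate. If the fit is unstable, integrate 410 to 460 cm⁻¹ above that same baseline, accepting some matrix signal. Reprocess every time point identically.

3. The support may be contributing. Glass and especially fused silica have broad bands here, and slices become more translucent as they demineralise. Record the bare support with the same settings, then remeasure a slice on aluminium foil or steel without a coverslip. If the area drops, keep using metal.

For the next series, I would follow the 960 cm⁻¹ area divided by amide III, which is more sensitive to the last traces of mineral. Keep the slice orientation fixed, because that band depends on polarisation. Rinse well too, as EDTA has bands nearby, and expect collagen's own peaks near 920 and 940 cm⁻¹ to remain.

To confirm the endpoint, cut through one slice and measure the centre of the cut face, since Raman mainly samples near the surface and the core clears last. If there is no phosphate peak there, stop the EDTA. Should you need an independent number, ash a spare piece or assay calcium in an acid digest.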